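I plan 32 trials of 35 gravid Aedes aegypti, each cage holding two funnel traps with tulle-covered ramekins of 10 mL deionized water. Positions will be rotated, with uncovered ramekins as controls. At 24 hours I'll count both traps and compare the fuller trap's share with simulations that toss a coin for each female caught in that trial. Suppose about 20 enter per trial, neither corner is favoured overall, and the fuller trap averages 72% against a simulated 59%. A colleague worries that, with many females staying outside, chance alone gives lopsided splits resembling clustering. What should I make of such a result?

Your colleague is right that small catches give lopsided splits, and that would matter if you simulated all 35 females. But you toss a coin only for each female caught in that trial, so those staying outside are already accounted for. With 20 caught, chance gives the fuller trap about 59%, just as you found. To average 72% by chance, catches would have to be only about three or four females. The standard error of the null mean over 32 trials is roughly 1.2 percentage points, so your 13-point excess is far beyond sampling noise.

The other possibility is that one trap is more attractive for reasons unrelated to its occupants. Rotation and the lack of an overall corner preference argue against a fixed bias. Differences that change from trial to trial, such as funnel fit or draughts, could still inflate the fuller trap's share, but they would need to produce preferences of roughly 70:30 routinely. That is unlikely with matched traps holding the same deionized water.

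I would read the result as real aggregation: the females are not choosing traps independently, and the likeliest explanation is that early entrants make others more likely to join them. Because the tulle keeps them from the water, cues from eggs laid in it are an unlikely explanation. The counts will not tell you whether the signal is odour, sound or sight, but seeding one trap with females would test attraction to occupants directly.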